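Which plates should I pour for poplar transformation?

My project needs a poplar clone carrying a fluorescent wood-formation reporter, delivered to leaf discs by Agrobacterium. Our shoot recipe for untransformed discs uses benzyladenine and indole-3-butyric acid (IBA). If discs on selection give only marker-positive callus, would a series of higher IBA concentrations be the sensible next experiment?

Best answer: A dose series can't tell you whether a different auxin would work. In kanamycin-selected leaf explants of the grape Podarok Magaracha, raising IBA fails to turn marker-positive callus into plants, but swapping it for indole-3-acetic acid (IAA) yields the odd transgenic shoot. Poplar may or may not follow suit.

Should your discs stall, compare independent marker-positive shoots per disc on your recipe and on a version whose auxin is 0.4 mg/L IAA. Use one inoculated batch, with matching light and selection. Expect shoots to be scarce, and pour enough for several hundred discs per medium.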